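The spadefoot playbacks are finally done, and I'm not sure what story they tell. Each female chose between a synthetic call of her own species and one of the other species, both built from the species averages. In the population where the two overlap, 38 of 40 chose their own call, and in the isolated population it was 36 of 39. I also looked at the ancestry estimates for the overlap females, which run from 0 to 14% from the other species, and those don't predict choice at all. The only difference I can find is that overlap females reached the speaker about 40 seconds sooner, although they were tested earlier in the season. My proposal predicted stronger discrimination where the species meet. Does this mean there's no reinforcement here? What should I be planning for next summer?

No, these data leave reinforcement open. Females chose their own species 95% and 92% of the time, so both populations are near the ceiling. You've shown that both can distinguish average calls, but reinforcement might act on how they treat ambiguous calls, or on their willingness to accept the wrong male when he is the only option.

The ancestry result says very little, because there were only two wrong choices to explain. I also wouldn't interpret the 40 seconds yet, since population is confounded with season. Check whether latency changes with date, temperature or condition within each population, and compare any overlapping dates.

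Next summer I'd make the task harder:

- Pair the average conspecific call with four or five alternatives stepping towards the other species, perhaps 15, 30, 50, 75 and 100% of the difference in the main distinguishing trait. Reinforcement predicts that overlap females discriminate at smaller differences.
- Pilot on about ten females and concentrate the steps where roughly 70 to 80% choose correctly. Your field recordings will show which values they actually encounter.
- Aim for 40 females per population, each hearing the series in random order with speaker sides swapped and rests between trials. Compare the curves with female identity as a random effect.
- Add a trial with the heterospecific call alone, followed by a conspecific call to confirm that a refusing female was still responsive. Make this the main test if females tire too quickly for the series.
- Interleave the populations where rains allow, matching temperature and time since capture. Record body condition and keep water depth constant, since both can affect spadefoot choice.

If you can, add further overlap and isolated populations, even at 20 females each, because one pair can differ for many reasons besides contact. Matching curves and acceptance rates, with tight confidence intervals, would count against reinforcement of female call preference. I'd then look at whether male calls have diverged instead.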